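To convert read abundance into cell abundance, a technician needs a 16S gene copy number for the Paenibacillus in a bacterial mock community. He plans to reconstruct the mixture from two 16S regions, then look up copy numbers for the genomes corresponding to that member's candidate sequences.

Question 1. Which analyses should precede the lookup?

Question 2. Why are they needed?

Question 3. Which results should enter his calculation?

Answer 1. Reconstruct each region alone and both jointly, with matching reads, references and filters. Report the target's ambiguity, exp(Shannon entropy) over all its candidates, for every run.

Answer 2. In a two-region mock, joint reconstruction improves average resolution but leaves a substantial minority of species more ambiguous than their better region does. Extra candidates could bring different copy numbers.

Answer 3. He should use the joint abundances, and the joint candidates unless one region is less ambiguous. In that case, he should carry copy numbers from both lists until Sanger sequencing settles the identity.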